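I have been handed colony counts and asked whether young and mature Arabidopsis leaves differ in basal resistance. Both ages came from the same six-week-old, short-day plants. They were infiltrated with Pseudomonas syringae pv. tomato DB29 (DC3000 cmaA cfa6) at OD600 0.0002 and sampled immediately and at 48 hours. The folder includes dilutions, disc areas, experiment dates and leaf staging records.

The natural first move is to compare mean log counts between the ages. Is there any reason that would mislead me?

It could if the inoculum were wild-type DC3000. That strain can grow equally in leaves that differ in resistance, probably because its coronatine dampens salicylic acid defenses after entry. I would then need a coronatine-deficient mutant alongside it to reveal any extra growth in young leaves. But cmaA and cfa6 are coronatine biosynthesis genes, and both are disrupted in DB29. These leaves never encountered coronatine, so the ordinary comparison is appropriate.

1. I will confirm from the records that all leaves were adult leaves beyond leaf ten, with young ones still dividing over more than half their area and mature ones full-sized without senescence.
2. I will convert colonies to CFU/cm² using the dilution, plated volume, extract volume and total disc area, then take log₁₀.
3. I will compare the day-zero values, since unequal delivery could pass for unequal growth.
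4. I will fit the 48-hour values against age, with experiment as a block and any pairing by plant retained. Discs ground together count as one sample.
5. I will report the young minus mature difference with its 95% confidence interval.

An interval wholly above zero will mean that mature leaves restrict this strain better. A narrow interval around zero will mean that any difference is small under our conditions, while a wide one will leave the question open. Laboratories have not all seen the same age pattern, so I will also plot each experiment separately to check that ours is consistent.

I have no reason to request another strain. The counts in this folder suit the question, and I can start the analysis today.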